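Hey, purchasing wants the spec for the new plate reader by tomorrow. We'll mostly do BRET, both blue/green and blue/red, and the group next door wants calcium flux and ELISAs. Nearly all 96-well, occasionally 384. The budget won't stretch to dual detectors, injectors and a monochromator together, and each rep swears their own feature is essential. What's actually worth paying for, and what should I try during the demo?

Buy a sensitive filter-based reader with two injectors, and drop the monochromator. Filters pass much more light for BRET, and calcium responses are too fast for hand pipetting. One detector reading the two colours sequentially is fine for endpoint BRET and slow kinetics. Choose dual detectors instead only if you need to follow BRET changes over a second or two and the neighbours can run calcium elsewhere.

Specify luminescence, fluorescence with bottom reading, absorbance, 96- and 384-well support, shaking, 37 °C control and a red-sensitive detector. Get the filters itemised: roughly 475/30 and 535/30 nm for blue/green, 460 nm and 610 nm long-pass for blue/red, 485 nm excitation and 520 nm emission for Fluo-4, and 450 and 570 nm for ELISAs. Ask whether the neighbours will chip in for the injectors.

Bring your own cells to the demo, especially your dimmest blue/red assay, with donor-only and fully competed controls. Compare Z-prime and replicate scatter, since raw counts aren't comparable between instruments. Put a bright well beside blanks in a white 384-well plate to check crosstalk, and time a full two-colour read. Then inject ATP or carbachol onto Fluo-4-loaded HEK cells, with a buffer control, to see whether it catches the peak without dislodging them.

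In tomorrow's spec, make the purchase conditional on passing your blue/red test, because that's where readers tend to differ most.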